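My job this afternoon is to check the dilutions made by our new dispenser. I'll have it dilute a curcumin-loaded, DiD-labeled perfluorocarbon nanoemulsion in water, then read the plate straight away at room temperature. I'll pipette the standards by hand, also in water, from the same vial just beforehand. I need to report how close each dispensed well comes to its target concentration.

Does the curcumin matter? There are tentative grounds to think a DiD emulsion can be dimmer with it than without, despite their distant peaks. That would concern me if I were comparing loaded emulsion with drug-free emulsion. But my standards and unknowns come from one vial, so any dimming is shared and the curve already includes it. Nothing will sit at 37 °C long enough to fade, either. I'll keep the DiD, subtract the water blank, fit the standards over their linear range and report each well against its target.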